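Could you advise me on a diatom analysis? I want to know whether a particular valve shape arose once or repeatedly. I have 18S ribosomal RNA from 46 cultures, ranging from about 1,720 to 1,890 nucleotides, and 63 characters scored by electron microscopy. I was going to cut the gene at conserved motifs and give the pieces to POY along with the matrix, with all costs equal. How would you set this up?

I would settle as much of the alignment as possible before POY sees the valve characters. It chooses alignment and tree together, so your pieces could be realigned to suit valve similarity, even with equal costs. That could erase the very conflict that would reveal repeated origins.

Align to structural templates, first among close relatives and then across all cultures. Fold doubtful stretches with RNAalifold and look for compensatory substitutions confirming the stems. Load everything that aligns confidently as prealigned, retaining gaps as a fifth state. This matters most, and should cover most sites.

Give each remaining region its own unaligned fragment, joining variable stem tips to their terminal loops. Never pool alternative structures or insertions from different helices. Score each helix's presence once, and omit the nucleotides of novel helices without counterparts.

Search with equal costs and morphology weighted one, and report Bremer support. Compare runs using fixed sites alone, all molecular data, morphology alone, and your original setup. Be wary if strong molecular clades disappear while the implied alignment changes. Check your folds carefully too, since structural mistakes become fixed.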